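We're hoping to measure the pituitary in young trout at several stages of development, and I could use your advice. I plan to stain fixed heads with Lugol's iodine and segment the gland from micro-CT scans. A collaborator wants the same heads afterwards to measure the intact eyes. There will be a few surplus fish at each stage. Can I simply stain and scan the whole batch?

Use a surplus head to check one thing first. Fish lenses concentrate iodine and can be a source of artefacts, which is easy to miss if you are watching only the skull and teeth. This has been noticed in goldfish and bamboo sharks without being rigorously tested, and it may not extend to a trout's pituitary. Since the eyes matter, find out before cutting any study fish.

Stain the surplus head exactly as you will stain the others, and scan it whole. Next, make a small opening at each corneal margin, snip the suspensory ligament and lens muscle, and take out the lenses without removing the eye cups. Rescan immediately with every setting unchanged, so that differences in staining or exposure don't confuse the comparison. Examine matching slices through the pituitary for streaks and shifted grey values.

If the gland looks the same in both scans, process the batch with intact eyes. If defects over it disappear, agree with your collaborator which heads can be dissected, and remove their lenses before staining.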